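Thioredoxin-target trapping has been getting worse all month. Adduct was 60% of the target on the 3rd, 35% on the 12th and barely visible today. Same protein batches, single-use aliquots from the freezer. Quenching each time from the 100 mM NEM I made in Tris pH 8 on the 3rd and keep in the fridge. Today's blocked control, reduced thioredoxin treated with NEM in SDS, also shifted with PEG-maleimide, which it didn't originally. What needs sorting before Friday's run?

Your NEM stock has almost certainly gone off. Maleimides hydrolyse within hours to days at pH 8, even in the cold, and Tris can react with them too. The PEG shift in your blocked control shows that thiols are being left free, which lets the adduct resolve or reshuffle after the quench.

Before Friday, I would do the following:

1. Replace the stock. Make 100 mM NEM (12.5 mg/ml) in anhydrous ethanol or DMSO on the day, or 500 mM to keep solvent carryover down. Let the bottle reach room temperature before opening it.

2. Check the quench conditions. Use about 20 mM final, at least tenfold over total thiol including any leftover DTT, for 15 minutes at room temperature. Phosphate or HEPES at pH 6.8 to 7.2 works well. Include 1% SDS to expose buried cysteines, and heat only after blocking.

3. Repeat the blocked control. Compare old NEM, fresh NEM and no NEM on reduced thioredoxin, then add PEG-maleimide as before. Fresh NEM should abolish the shift, while the other two should shift.

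4. Run one small trapping reaction. Split it between old and fresh NEM and load both on the same nonreducing gel. If fresh NEM restores roughly 60% adduct, you are ready.

If the control still shifts with fresh stock, check for excess reductant and try a new bottle of solid. If blocking is complete but the adduct stays low, check that the thioredoxin is freshly reduced and thoroughly desalted, and that the target is still oxidised. As a fallback, stop the reaction with 10% ice-cold TCA, wash the pellet with cold acetone and dissolve it in buffered SDS with fresh NEM.

Plan to repeat the runs made after the 3rd, since they probably underestimate the adduct. For future work, single-use NEM aliquots in dry solvent at -20 °C save weighing it each time.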